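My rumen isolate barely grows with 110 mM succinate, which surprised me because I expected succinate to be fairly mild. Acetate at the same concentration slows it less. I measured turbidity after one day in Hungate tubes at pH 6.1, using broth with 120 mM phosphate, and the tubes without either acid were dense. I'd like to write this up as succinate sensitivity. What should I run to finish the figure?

First find out whether the sensitivity survives removing the phosphate. An acid that is neutral or slightly helpful in plain broth can become strongly inhibitory in concentrated buffer, even while the buffer-only tubes grow densely.

Build the figure as a grid of succinate, acetate and no acid against 0, 10, 50 and your original 120 mM phosphate. Inoculate from three separate cultures and keep uninoculated blanks. Bring every complete broth to pH 6.1, measuring again once it is sterile and equilibrated, and after incubation.

Plot corrected turbidity as a fraction of the no-acid value at each phosphate level, and run a two-way ANOVA on turbidity with the interaction included. Flat lines with steady pH support your interpretation. Sloping lines mean you should report each level separately with final pH, as drift could also produce them.

Succinate adds about two and a half times acetate's ionic strength, so include separate NaCl controls matching each, using I = ½Σcz² over all ions' molarities and charges. Be cautious about mechanism, because the sparse evidence does not distinguish ionic, osmotic and phosphate-specific effects.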